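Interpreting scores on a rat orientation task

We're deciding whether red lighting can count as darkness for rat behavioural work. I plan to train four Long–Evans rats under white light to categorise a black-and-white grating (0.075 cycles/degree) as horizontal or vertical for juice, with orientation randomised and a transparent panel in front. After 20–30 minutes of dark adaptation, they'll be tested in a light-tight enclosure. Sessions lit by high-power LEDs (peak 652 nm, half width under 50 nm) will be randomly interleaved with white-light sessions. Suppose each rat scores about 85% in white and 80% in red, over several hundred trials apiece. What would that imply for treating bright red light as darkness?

With chance at 50%, I read 80% over several hundred trials as clear discrimination in every rat. Randomised orientation defeats response habits and the panel prevents whisker contact, so the animals are evidently getting visual information.

My main question is whether they could be using a short-wavelength tail from the LEDs. Rat rods and green cones peak near 500 and 510 nm, so a little green light could outweigh a lot of red. To undermine the interpretation, though, that leakage would have to supply most of the useful photon capture. Sensitivity at 652 nm is very roughly a thousandth to a ten-thousandth of its peak, so green emission would need to reach a comparable fraction of the main output. A narrow-band red LED falls off steeply and should emit far less than that so far from its peak. Weighting its spectrum by rat sensitivity shifts the effective wavelength somewhat shorter, roughly to 620–645 nm, but that is still red light.

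Nor do I need leakage to explain the score. Photopigment absorption declines without a sharp cutoff, and high-power LEDs can compensate for low sensitivity, especially in dark-adapted animals viewing a coarse, high-contrast grating. Lacking a red-sensitive cone limits colour discrimination but still allows a rat to see a red-lit pattern as light and dark. Any ordinary tail is also part of the lighting you would actually use.

I would conclude that bright red light of this kind cannot count as darkness, because it supports pattern vision almost as good on this task as white light does. That does not imply equal sensitivity to the two lights or settle what happens under much dimmer red. Where vision must be excluded, I would use a light-tight enclosure with infrared illumination around 940 nm and a camera.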